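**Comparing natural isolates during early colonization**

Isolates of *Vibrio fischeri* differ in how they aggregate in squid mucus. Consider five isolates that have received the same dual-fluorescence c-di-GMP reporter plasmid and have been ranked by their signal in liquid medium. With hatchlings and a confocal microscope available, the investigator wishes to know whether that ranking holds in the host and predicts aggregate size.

Size and signal should first be measured in different animals. Reporter expression increases with c-di-GMP, and the brightest isolate may aggregate poorly in the host because it carries the sensor. Neither measurement is then valid for that isolate, however well the plasmid performs in medium.

Prepare a second derivative of each isolate bearing constitutive GFP alone. Expose separate hatchlings to equal inocula of each derivative and image after about three hours. Allocate most hatchlings to GFP, and base the size ranking entirely on them, retaining animals without aggregates as zeros.

Working from the brightest isolate downward, compare the derivatives for aggregate area, number and compactness. Agreement permits segmentation in the constitutive channel and calculation of:

Relative c-di-GMP = (responsive − background)/(constitutive − background)

Disagreement calls for an independent marker, such as constitutive mCherry, to locate the faulty construct. Record that isolate's host level as not reliably measurable, and label any culture or seawater values as indirect.

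The extent of this interference is poorly established, and some sensors may cause none. A single construct suffices once every isolate has passed the comparison in squid.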